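Laboratory words such as "off" and "sterile" promise more than the treatments behind them always deliver. A small remainder survives, and circumstances enlarge it.

Consider dried soil given a heavy dose of radiation. A few hardy bacteria, such as Deinococcus, can come through alive. Add water and they may multiply, until a researcher following a deliberately introduced strain is counting the natives too. Any method that depends on complete suppression is exposed to whatever slips past.

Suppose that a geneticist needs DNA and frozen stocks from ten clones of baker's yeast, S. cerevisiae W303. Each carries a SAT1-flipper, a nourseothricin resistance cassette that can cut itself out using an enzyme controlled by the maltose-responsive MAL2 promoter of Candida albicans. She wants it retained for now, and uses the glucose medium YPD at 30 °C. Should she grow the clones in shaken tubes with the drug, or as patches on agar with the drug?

Glucose is her sterilizing dose, so to speak, trusted to suppress the cutting enzyme entirely. In this species it does not. What slips past is gene expression instead of living cells, and its effect adds up because every excision is permanent. That is probably why these strains grow poorly in liquid containing the drug. Her tubes could yield too little material, or persuade her that sound clones are failures. Omitting the drug would let cells without the cassette multiply.

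The soil story cannot choose her remedy. It is simply an observed property of these strains that selective agar supports them where selective broth does poorly. She should use YPD plates with 10 or 75 µg/mL nourseothricin, at a level that stops the unmodified parent, and spread one colony per clone over about 2 × 2 cm. After a day or two, she can scrape cells into water for DNA extraction and into 15% glycerol for storage at −80 °C.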